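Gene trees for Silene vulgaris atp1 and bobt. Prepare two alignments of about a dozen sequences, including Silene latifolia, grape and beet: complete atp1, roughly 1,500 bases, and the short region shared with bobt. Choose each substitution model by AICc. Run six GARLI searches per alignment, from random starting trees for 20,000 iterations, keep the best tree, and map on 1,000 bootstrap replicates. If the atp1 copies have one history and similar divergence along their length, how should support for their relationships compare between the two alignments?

Let's follow an atp1 copy down one branch of the tree. It occasionally acquires a substitution, and those inherited changes are our only record of that branch. Plant mitochondrial genes usually change slowly, so even 1,500 bases may record a short branch just a few times. With similar divergence along the gene, a region one fifth as long, for illustration, holds about one fifth as many changes.

Now we resample the columns. A branch backed by five uncontradicted changes retains at least one in about 99% of bootstrap replicates. A branch backed by one retains it in only about 63%, and many short branches will have none.

Could the molecule's past upset this? Recombination or gene conversion with bobt could give the shared segment its own strongly supported history. But we have assumed one history for the atp1 copies, which removes that explanation. Adding bobt could still lower support locally if its position is uncertain, so we should compare the same atp1 groupings, pruning bobt from the bootstrap trees.

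Could the searches stop too early? With only a dozen sequences, six starts of 20,000 iterations should be ample, and matching final likelihoods would confirm that. Search error is unlikely to rival the loss of informative sites.

We should therefore expect generally higher support from complete atp1, and weaker support with more unresolved relationships from the short region. Deep splits may remain strong in both, while nearly identical S. vulgaris copies may be unresolved in both. Weakly supported differences between the trees would not be evidence of different histories.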